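A nanobody can give one crisp band on a blot of cell extract, yet leave lanes of purified histone H2A or H2B blank. It recognises only the pair, which probably reunites on the blot.

Similarly, antibody doses that make white cells engulf malaria parasites can do nothing for beads carrying the parasite's coat protein, possibly because the natural coat is denser. Each simplified target gives a misleading negative.

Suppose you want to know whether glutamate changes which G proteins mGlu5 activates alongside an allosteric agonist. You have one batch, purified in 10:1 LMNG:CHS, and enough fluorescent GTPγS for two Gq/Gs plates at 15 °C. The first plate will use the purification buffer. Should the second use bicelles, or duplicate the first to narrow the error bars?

This protein is being tested outside its usual assembly, where neighbours may support a working shape. Detergent-solubilised receptor corresponds to the lone histone or the bead, although what needs restoring here is lipid. A lost response could be wrongly credited to glutamate.

Even in LMNG/CHS, mGlu5 can lose Gs coupling with both ligands present, keep its other responses, and recover Gs coupling in lipid. Duplicates would share that problem, so choose bicelles.

1. Transfer part of the batch into 12% DMPC:CHAPSO (2.8:1).
2. On both plates, test each G protein with no ligand, each ligand and both.
3. Compare responses with their own environment's ligand-free baseline.
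4. Report a restored response as environment-dependent, and check a persistent loss in cells before claiming selectivity.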